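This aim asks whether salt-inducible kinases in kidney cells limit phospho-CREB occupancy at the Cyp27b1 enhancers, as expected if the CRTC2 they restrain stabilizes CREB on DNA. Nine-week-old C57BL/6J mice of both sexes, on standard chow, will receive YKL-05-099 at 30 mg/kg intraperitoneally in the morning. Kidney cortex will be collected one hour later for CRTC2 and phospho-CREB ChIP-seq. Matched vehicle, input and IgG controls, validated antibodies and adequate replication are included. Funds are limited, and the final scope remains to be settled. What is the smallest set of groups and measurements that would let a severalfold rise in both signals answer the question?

A comparison of vehicle and drug can show that both signals rise, but attributing that rise to kinases in kidney cells depends on where the inhibitor acts. An intraperitoneal dose also reaches bone and the parathyroids. If it raises circulating parathyroid hormone, directly or through a change in calcium, that hormone would activate protein kinase A in proximal tubules within minutes, phosphorylating CREB and releasing CRTC2. Both signals could then rise severalfold by an endocrine route. Such a surge is only a possibility, but one hour allows ample time, and vehicle, input and IgG controls cannot reveal it.

The form of CREB recovered also matters. A phospho-specific antibody yields more enhancer DNA whether additional CREB binds or CREB already present becomes phosphorylated. Stabilization by CRTC2 predicts additional binding, so total CREB at the enhancers separates the two readings. Quantitative PCR on a reserved portion of the same chromatin is sufficient, without further libraries.

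Other expansions contribute less. Cortex contains several cell types, but its composition will not change appreciably in an hour, and cells with inactive enhancers mainly dilute the signal. Sex and daily rhythms affect mineral metabolism, yet balanced groups dosed at the same hour accommodate both. YKL-05-099 does inhibit other kinases, which limits the claim to pharmacological evidence, although CRTC2 recruitment is the expected consequence of engaging its intended targets. Proving that CRTC2 is required would need a knockout and exceeds the question about occupancy.

The study will therefore retain two groups, vehicle and inhibitor, with the planned ChIP-seq and two additions from the same animals: parathyroid hormone in terminal plasma and total CREB ChIP-qPCR at the enhancers. Increased total CREB alongside both signals, without increased hormone, would support a renal restraint on occupancy with reasonable confidence, though a terminal sample could miss a brief earlier pulse. If the hormone is elevated, the site of action will be reported as unresolved, however large the ChIP response.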